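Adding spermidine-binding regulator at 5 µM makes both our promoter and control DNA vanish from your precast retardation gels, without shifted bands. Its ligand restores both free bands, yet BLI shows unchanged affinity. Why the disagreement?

Most likely the regulator is forming nonspecific aggregates with DNA that never enter the gel. At 5 µM, many DNA-binding proteins will coat any fragment, and losing the control points to this. Spermidine can compete off weakly bound protein as a polycation, or keep the regulator soluble by binding it. Either frees DNA without changing specific affinity. BLI could therefore be right, particularly if it used less protein or more salt.

I would try these in order:

- Image the wells and titrate protein from about 5 nM to 5 µM, looking for a range where only the promoter shifts.
- Spin reactions with and without spermidine, and compare supernatant DNA before and after. Loss that spermidine prevents indicates precipitation, even without cloudiness.
- Add 0.1% SDS and proteinase K to a finished reaction. Returning DNA confirms sequestration, whereas continued loss suggests nuclease contamination.
- Match the BLI buffer and include 100 to 150 mM salt. With labeled probes, add about 25 ng/µL poly(dI-dC).
- Compare spermidine with putrescine and a few mM magnesium chloride, checking the pH. Similar rescue suggests a general charge effect.

If complexes still stay in the wells, try 0.5 to 0.8% agarose in 0.5x TBE or a shorter probe. Run the control DNA on BLI too, spin the protein first, and keep spermidine in the baseline and dissociation buffers. I would only call this ligand-induced release if a promoter-specific complex falls as free DNA rises. An unresponsive pocket mutant would not settle it, since solubilization can also require ligand binding.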